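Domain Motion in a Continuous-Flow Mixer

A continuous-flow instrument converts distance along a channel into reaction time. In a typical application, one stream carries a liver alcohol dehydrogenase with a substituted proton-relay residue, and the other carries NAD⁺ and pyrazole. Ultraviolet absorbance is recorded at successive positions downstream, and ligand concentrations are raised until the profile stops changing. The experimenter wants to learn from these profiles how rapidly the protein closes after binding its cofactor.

Neither faster mixing nor additional pyrazole shortens a first-order step that follows pyrazole binding. In a relay mutant, that step can govern the whole profile. Record tryptophan fluorescence along the channel instead, comparing pyrazole with the chemically different traps trifluoroethanol and caprate in both mutant and wild type. Provided closure comes before trapping, its constants cannot depend on the trap, so slowness peculiar to one ligand implicates its chemistry. Fit the fastest trap's profiles globally for closing and reopening. These estimates are model-dependent and the supporting evidence is narrow, so check the implied dissociation constants against steady-state measurements.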